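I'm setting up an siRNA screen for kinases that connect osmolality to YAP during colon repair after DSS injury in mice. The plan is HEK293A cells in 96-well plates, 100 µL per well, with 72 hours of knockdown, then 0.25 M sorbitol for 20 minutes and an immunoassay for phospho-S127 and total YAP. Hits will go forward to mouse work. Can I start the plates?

A screen finds the genes needed for whichever challenge you apply, and yours is harsher than the one you want to explain. Weak and strong forms of a stress can travel by separate routes to opposite outcomes, in which case their hit lists will differ too.

The recovering colon's increase amounts to about 0.1 M sorbitol. At 0.2 M and beyond, LATS activation pushes YAP phosphorylation up, so you would be selecting knockdowns that blunt a rise. You could spend your mice on those while overlooking the kinases that matter in repair.

At 0.1 M, phosphorylation can instead go down and target transcription up. That response depends on OXSR1 and apparently does without NLK, a kinase that acts on YAP under severe stress. It hasn't been seen consistently across labs, so pilot it before using the library.

Run 0, 0.05, 0.1, 0.2 and 0.4 M for 20 minutes at screening density. If 0.1 M lowers the phospho-to-total ratio, check CTGF and CYR61 induction. OXSR1 knockout should remove both effects, while NLK knockdown should spare the fall. Then screen with 11 µL of 1 M sorbitol in medium per well, scoring loss of the decrease. If the assay window is narrow, add replicate wells and leave the concentration alone.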